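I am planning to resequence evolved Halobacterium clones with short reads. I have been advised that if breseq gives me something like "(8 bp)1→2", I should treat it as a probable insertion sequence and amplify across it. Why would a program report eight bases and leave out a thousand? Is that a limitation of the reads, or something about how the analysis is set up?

The eight bases have a clear explanation, but the reason the element is left out is unsettled. Many insertion sequences duplicate a short target as they insert, leaving a copy at each end. In Halobacterium NRC-1, with 2 × 250 bp MiSeq reads and breseq 0.27.1, the call can show only that duplication when a kilobase or more has been added. Newer versions are untested.

One possibility is that reads cannot span the element, while those from its interior map to copies elsewhere. Another is that the reference lacks the repeat annotations breseq needs. In that case, annotating the elements and rerunning could resolve many calls together.

PCR and sequencing work under either explanation, and they also distinguish real duplications caused by slippage:

1. Call mutations in your clones and resequenced ancestor, and drop those already in the ancestor.
2. Flag the remaining 1→2 duplications of about 8–11 bp as probable insertions. This matters most, because an entry accepted as a small change never gets examined.
3. Pick primers on both sides of each site, with lengths of 19–22 bases and 40–60% GC. Avoid dimers, substantial secondary structure and runs of more than 3 identical bases. Limit off-target identity by BLAST to 13 bp.
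4. Prepare 50 μl reactions with AmpliTaq Gold 360 Master Mix plus GC enhancer, per the package insert.
5. Check 10 μl on a 1% agarose gel against the size expected from the reference. An element adds roughly a kilobase or more, while a tandem duplication looks essentially unchanged.
6. Clean up the product and Sanger-sequence it to identify the element and its flanking repeat. This resolves inserts near a kilobase, although those of several kilobases may be only partly covered.

For your project, carry each such call as a probable insertion and replace that label with the sequenced structure when the traces arrive.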